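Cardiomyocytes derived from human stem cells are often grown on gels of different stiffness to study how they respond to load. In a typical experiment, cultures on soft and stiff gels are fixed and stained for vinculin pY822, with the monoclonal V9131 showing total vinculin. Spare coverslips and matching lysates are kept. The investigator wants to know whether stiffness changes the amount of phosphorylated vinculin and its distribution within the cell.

Draw the measurement regions from markers other than vinculin, and include the entire cell interior. Alpha-actinin identifies the cardiomyocytes, while N-cadherin defines their junctions.

The familiar shortcut of measuring within the total-protein stain assumes that the total antibody recognizes every form of its target. That assumption fails in fixed developing mouse heart, where V9131 and V4505 decorate adhesions but leave the largely cytoplasmic pY822 puncta unlabeled. Epitope masking through a change in conformation is one possible, unconfirmed cause. Cultured human cells may behave differently, so their pattern must be established as follows.

1. Acquire single confocal planes or very thin projections at high magnification. Display each channel separately as well as merged, with insets covering both border and interior.

2. Establish specificity by removing the phospho-epitope. Cells expressing only Y822F vinculin give the strongest test. Phosphatase treatment and an independent phospho-antibody provide weaker support. Newborn and uninjured adult mouse heart can serve as high-signal and low-signal references.

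3. Examine whether V9131 labels the structures that pass those tests. Specific signal without a V9131 counterpart belongs in the analysis. Where it occurs, a pixelwise ratio of the channels cannot represent the fraction phosphorylated.

4. Derive thresholds from the negative controls, subtract background, and record mean pY822 intensity over the whole cardiomyocyte area.

5. Calculate localization as mean junctional intensity divided by mean cytoplasmic intensity. Values above one indicate junctional enrichment. Either outcome is plausible, since junctional pY822 has been reported in neonatal hearts with increased non-muscle myosin contractility.

6. Run the lysates on denaturing immunoblots, divide the phospho-band by the total band, and check that the trend across gels agrees with the imaging.

This procedure separates a change in amount from a change in position. Under a vinculin mask, signal that merely moved from the cytoplasm to the border could be mistaken for increased phosphorylation.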